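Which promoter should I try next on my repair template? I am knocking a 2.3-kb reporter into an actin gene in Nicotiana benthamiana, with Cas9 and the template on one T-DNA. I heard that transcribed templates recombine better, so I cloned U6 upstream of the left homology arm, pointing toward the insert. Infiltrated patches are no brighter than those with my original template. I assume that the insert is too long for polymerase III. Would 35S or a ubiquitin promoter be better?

Keep U6 for now, and move it outside the right arm, pointing back through the template. The same promoter can be useless in your arrangement yet give around four times the signal in that one. So far you have learned about a single position and orientation, and that is how I would record it.

Early termination is possible, but you do not need a messenger RNA from this promoter. You want it to open the duplex, and a partial transcript may do that. U6 can help with inserts of about your size.

Run the new construct beside your two existing ones, keeping the arms, insert, nuclease and guides the same. Each complete module, including any promoter, needs flanking guide sites so that Cas9 frees it from the T-DNA. Make sure that the reporter is in frame and contains an intron, which prevents signal from Agrobacterium. Read the leaves after two days and calculate activity relative to the promoterless template, over three or more independent experiments. Take the winner forward. If you cannot screen, pick the right-end reverse version, because retreating to your original could leave you without stable lines.

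For more efficiency, consider the staggered cutter vCas9 and tethering, which uses piggyBac terminal repeats around the donor and integration-defective piggyBac transposase on the Cas9 C-terminus. Avoid the N-terminus, where the fusion impairs cutting. Expect diminishing returns when you combine features.

To be 95% sure of at least one stable event at frequency p, regenerate ln(0.05)/ln(1−p) plants, or about 100 if you assume 3%. Verify candidates by sequencing both junctions with primers beyond the arms, then check that the insert is complete and segregates in the offspring.

The mechanism is unproven and the evidence on placement is slim, so your locus may behave differently. Include an inactive U6 control if you want to claim that transcription is responsible.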